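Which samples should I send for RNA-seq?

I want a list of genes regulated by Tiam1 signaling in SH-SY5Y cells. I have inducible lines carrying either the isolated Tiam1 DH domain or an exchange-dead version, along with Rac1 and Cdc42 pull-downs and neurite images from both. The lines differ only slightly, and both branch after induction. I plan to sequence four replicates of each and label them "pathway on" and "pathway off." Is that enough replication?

More replicates will not help if the pathway is on in both groups. DH domains are where active non-muscle myosin II grips and suppresses Dbl-family GEFs. An excess of dead domain can apparently dislodge those GEFs, and genes responding to their release would drop out of your contrast.

The essential change is to add an induced tag-only line. Before paying for libraries, work through the following.

First, list the fragment's binding partners. Competition for substrates or activators predicts reduced signaling, but competition for an inhibitor such as myosin predicts more.

Second, redo the pull-downs at matched fragment expression. Compute (pulled-down / total GTPase) for each line and divide by the tag-only value. Keep measuring both Rac1 and Cdc42, since released GEFs need not share Tiam1's specificity. Synchronize growth factor additions and lysis, because NGF, for example, can briefly dissociate myosin–GEF complexes within about ten minutes.

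Third, immunoprecipitate an endogenous GEF through an epitope outside its DH domain and blot for myosin IIB. A lower myosin/GEF ratio supports displacement. For comparison, release GEFs with blebbistatin, initially 50 µM for 30–60 minutes.

Fourth, check the direction of causation. Active Cdc42 can loosen the complex, apparently through PAK1, so see whether binding still drops with dominant negative PAK1. Also test whether depleting endogenous GEFs reduces activation, allowing that one knockdown may be insufficient.

You need your own answer here because findings vary among labs, and the support for a Cdc42 rise is thin and concerns βPIX rather than Tiam1. The effect may be absent where myosin holds little GEF, and a full-length dead GEF may instead inhibit.

Then sequence all three groups. Wild type versus tag gives the fragment's overall effect, dead versus tag estimates its noncatalytic effect, and wild type versus dead estimates what catalysis adds.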